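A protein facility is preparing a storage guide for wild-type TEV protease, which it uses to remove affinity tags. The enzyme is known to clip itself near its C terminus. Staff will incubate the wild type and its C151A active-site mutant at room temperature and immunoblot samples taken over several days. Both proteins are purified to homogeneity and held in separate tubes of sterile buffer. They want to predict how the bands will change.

Intact protein disappears by two routes, so its rate of loss is v = v(self) + v(other). An active-site mutation sets only the first term to zero, leaving v(mutant) = v(other).

Inside cells, the second term can be large, and splicing can alter the first. This probably explains why the calpain-3 variant hMp84 and its mutant both give substantial intact protein and similar fragments in melanoma cells, although essentially only the wild type damages them.

Here, each tube contains one pure protein in sterile buffer. No other protease is present, so v(other) = 0. It follows that v(mutant) = 0 and v(wild type) = v(self), and the usual prediction holds.

Draw the mutant as one steady full-length band. Draw the wild type with a fading full-length band and a growing, slightly smaller product, some of which may be present from the start. Stop each aliquot in hot SDS buffer and plot product / (product + full-length) against time. The rise in the wild type can be read directly as autolysis.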